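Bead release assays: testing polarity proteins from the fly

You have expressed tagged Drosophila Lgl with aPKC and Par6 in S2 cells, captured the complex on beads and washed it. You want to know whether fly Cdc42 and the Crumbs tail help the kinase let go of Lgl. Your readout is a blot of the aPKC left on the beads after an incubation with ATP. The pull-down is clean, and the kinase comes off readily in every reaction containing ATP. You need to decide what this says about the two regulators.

The usual approach is to add ATP and regulators straight to washed beads, which skips the step being regulated. In cells, the stalled kinase probably holds ADP from its first phosphorylation, and Cdc42 and Crumbs appear to hasten its departure. Isolated complexes mostly behave as though that pocket is empty. Expect ATP alone to remove roughly four fifths within minutes, leaving little for a regulator to improve.

The remedy is to put ADP back first.

1. Incubate washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Try 10–15 minutes and leave the ADP in, treating both choices as provisional.
2. Take a zero sample. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crumbs peptide, then immediately 100 µM ATP. Avoid long, warm regulator incubations, which strip off kinase without ATP.
3. Sample at 2.5, 5, 10 and 15 minutes at 16 °C. Separate the beads at once, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
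4. Normalize aPKC/Lgl to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare k(1 − P), or the early slope of a slow curve, against ATP alone.
5. Include regulators without ATP, each regulator singly with ATP, and AMP-PNP, which should not replace ATP because release by nucleotide needs phosphorylation.

Pocket occupancy is inferred from a small amount of kinetic evidence, so check your fly preparation by running ATP alone with and without loading. ADP should strongly suppress release, and the regulators should restore it. If an early plunge remains, load longer or raise the ADP. Cooling alone will not cure it.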